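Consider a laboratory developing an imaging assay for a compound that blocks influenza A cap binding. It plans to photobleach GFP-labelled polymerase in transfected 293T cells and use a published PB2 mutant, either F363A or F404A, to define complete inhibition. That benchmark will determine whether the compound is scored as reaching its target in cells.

The customary choice is a mutant that assembles and gives a large signal, but that signal may include unrelated defects. F363A raises mobility about fourfold in 293T cells for at least one influenza A polymerase, and also removes most association with RNA polymerase II (Pol II). A selective inhibitor might never match it and could be wrongly rejected.

F404A poses a different risk. Its mobility is normal, but so is its cap-dependent reporter expression in another strain. It cannot establish that blocking cap binding leaves movement unchanged.

Qualify the benchmark in the assay's own strain background. Isolate complexes through affinity-tagged PB1 at 42 h, including a mock purification, and require wild-type levels of PB2 and serine-5-phosphorylated Pol II. Next, require loss of activity in both a direct cap-binding assay and a minigenome reporter. Replace any candidate that misses a requirement, then measure mobility.

Adopt the imaging assay if a qualified mutant separates clearly from wild type. If none does, assess the compound with binding and reporter assays.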